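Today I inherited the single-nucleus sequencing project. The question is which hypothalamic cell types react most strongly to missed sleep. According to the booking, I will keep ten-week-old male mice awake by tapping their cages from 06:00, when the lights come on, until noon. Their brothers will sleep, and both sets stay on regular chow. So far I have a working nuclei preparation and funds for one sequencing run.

I could end up mapping hunger, since these mice might lose some 5% of their weight beside full feeders. Experience elsewhere is inconsistent, and appetite may stay put or more than double, so I will first measure intake here and compare noon weights with two baseline noons.

If weight slips, pair-feeding won't cover it. I will need fasted mice that sleep and lose as much, or supplements that stop the loss. If eating increases, I will match it or pull both groups' chow, and still weigh them, because eating more doesn't prove they ate enough.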